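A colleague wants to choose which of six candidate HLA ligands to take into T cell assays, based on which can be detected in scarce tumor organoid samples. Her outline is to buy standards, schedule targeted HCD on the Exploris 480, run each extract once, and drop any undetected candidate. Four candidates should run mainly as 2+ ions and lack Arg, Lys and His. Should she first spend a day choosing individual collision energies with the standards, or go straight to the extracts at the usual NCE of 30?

She should tune first, or she risks dropping a ligand that is present. Those four precursors have more charges than basic residues, and such ions have lower optimal energies as a group on this instrument. The best setting can be about half of 30, even for the fifth strongest fragment, but no fixed reduction suits them all. Individual tuning improves targeted LC-MS detection. She should infuse all six standards, sweep each charge state from 4 to 42, and run the extracts at the energies that maximize the fifth strongest fragment of at least three residues.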